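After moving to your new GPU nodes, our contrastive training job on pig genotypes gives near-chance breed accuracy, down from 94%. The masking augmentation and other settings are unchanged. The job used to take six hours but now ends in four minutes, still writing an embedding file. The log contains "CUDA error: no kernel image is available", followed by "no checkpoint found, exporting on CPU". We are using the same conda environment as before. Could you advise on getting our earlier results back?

Your environment's PyTorch build (assuming that is your framework) almost certainly lacks support for the new GPUs. Training fails before saving a checkpoint, and the script then apparently exports embeddings from an untrained network, explaining both the four minutes and the chance accuracy.

On a new node, compare torch.cuda.get_device_capability() with torch.cuda.get_arch_list(), and try a small matrix multiplication on the GPU. Don't rely on torch.cuda.is_available(), which can return True despite this problem.

If the multiplication fails, keep the old environment and create a new one with a suitable build, generally CUDA 11.8 or later for H100s, or 12.8 or later for Blackwell cards. Loading a newer CUDA module won't help, because PyTorch brings its own libraries. If it succeeds, the likely culprit is a compiled extension, which needs reinstalling or rebuilding for the new architecture.

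Run one epoch in a fresh output directory and check that the loss falls and a checkpoint appears, then submit the full job. Accuracy should return to about 94%, within normal variation between seeds. If installation proves awkward, use a recent NVIDIA PyTorch container, or the old nodes if they are still available.

Discard the embeddings from the failed runs, and make the script exit on a training error or missing checkpoint so that a crash can't pass for a result again.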